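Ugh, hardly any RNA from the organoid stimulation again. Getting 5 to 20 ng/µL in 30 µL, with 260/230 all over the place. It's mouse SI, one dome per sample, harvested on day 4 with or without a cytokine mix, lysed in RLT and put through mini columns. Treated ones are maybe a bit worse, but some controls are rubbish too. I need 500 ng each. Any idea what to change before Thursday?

My best bet is too few cells, with leftover matrix hurting recovery. You need about 17 ng/µL in 30 µL, so pooling three domes per sample should get you there or very close.

For Thursday, I'd also change these:

- Remove the matrix. Break the domes up in ice-cold PBS, spin at 300 g for 5 minutes at 4°C, and aspirate the gel layer.
- Lyse thoroughly. Add 350 µL RLT with 1% β-mercaptoethanol, vortex, and homogenise with a needle or QIAshredder.
- Wash out the guanidine. Add a third RPE wash and a dry spin in a fresh tube. The 260/230 is unreliable at these concentrations, so don't reject samples on that alone.
- Elute twice. Leave 30 µL water on the membrane for 5 minutes, spin, and reload the eluate.

Look at the domes before harvesting. Sparse controls point to input, while dense domes that yield poorly point to extraction. Dark, collapsing treated organoids suggest cytokine toxicity, so pool extra or shorten the exposure.

Try a spare dome beforehand and measure by Qubit if possible, since NanoDrop can overread down here. If you can't pool, use micro columns with a 14 µL elution, and check whether you really need 500 ng. For qPCR, 100 to 200 ng per reverse transcription is usually plenty.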